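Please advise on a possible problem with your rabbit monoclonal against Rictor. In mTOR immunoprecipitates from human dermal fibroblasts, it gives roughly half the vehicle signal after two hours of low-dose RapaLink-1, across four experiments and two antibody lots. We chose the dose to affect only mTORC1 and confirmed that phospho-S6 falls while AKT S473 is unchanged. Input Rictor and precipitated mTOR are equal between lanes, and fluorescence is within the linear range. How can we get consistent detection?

Your detection already looks consistent. The same decrease across four experiments and two lots, with equal input Rictor, equal precipitated mTOR and a linear signal, indicates that the treated immunoprecipitates really contain about half as much Rictor. Changing the antibody or blotting conditions is unlikely to remove that difference.

The likeliest explanation is RapaLink-1 itself. Inhibitors that recruit FKBP12 can reduce recovery of both Rictor and Raptor with mTOR within about two hours, even at doses that spare AKT S473. Phosphorylation reflects kinase activity, phosphatases and feedback, whereas co-IP reflects what survives extraction. The remaining mTORC2 may be sufficient, particularly as mTORC1 inhibition relieves negative feedback on PI3K. Your dose may therefore be selective by phosphorylation while still affecting the complex. The mechanism is unsettled, and drug-bound complexes may come apart in the cell or only during lysis or washing.

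For the next experiment, add RapaLink-1 to half of a vehicle lysate and process it alongside untreated lysate and lysate from treated cells. Loss of Rictor in the spiked sample would show that the effect can occur after lysis. Use cold buffer with 0.3% CHAPS and about 120 mM NaCl, keep washes identical, and avoid Triton and NP-40, which disrupt mTOR complexes. Run the reciprocal Rictor IP with an IgG control, and probe both IPs for mTOR, Rictor and SIN1. Less SIN1 in the mTOR IP would support the finding independently of this antibody. Check Raptor there too, as it will probably also fall. If the reciprocal IP is unchanged, try an mTOR antibody against another epitope, in case treatment alters which pool you capture.

Also treat cells with the ATP-competitive inhibitor sapanisertib, at the lowest dose that suppresses phospho-S6 and phospho-AKT. If Rictor recovery holds, kinase inhibition alone does not explain the loss.

If it remains unclear, crosslinking intact cells with DSP (about 1 mM for 30 minutes) can help distinguish fragile complexes from ones that have already separated. Should you need a condition that leaves mTORC2 intact, test lower doses at 30, 60 and 120 minutes, following the co-IP and phospho-NDRG1 T346 as well as AKT, though there may be no such window with this drug. Meanwhile, I would report the result as reduced Rictor co-immunoprecipitation with preserved AKT S473 phosphorylation.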